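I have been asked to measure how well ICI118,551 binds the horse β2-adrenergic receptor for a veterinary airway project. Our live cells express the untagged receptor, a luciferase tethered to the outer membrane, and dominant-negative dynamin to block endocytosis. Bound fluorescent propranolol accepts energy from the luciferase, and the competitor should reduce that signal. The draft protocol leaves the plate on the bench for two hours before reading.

I will put the plate on ice for those two hours and read it promptly. My signal reflects surface receptor density as well as occupancy, and blocking endocytosis still lets receptors arrive. With β2 receptors at room temperature, low concentrations of this inverse agonist raise the signal and spoil the fit, whereas ice restores a normal curve. Extra surface receptor is a plausible but untested explanation. I cannot assume the horse receptor behaves identically, so I will also run a bench plate and look for points above tracer alone.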